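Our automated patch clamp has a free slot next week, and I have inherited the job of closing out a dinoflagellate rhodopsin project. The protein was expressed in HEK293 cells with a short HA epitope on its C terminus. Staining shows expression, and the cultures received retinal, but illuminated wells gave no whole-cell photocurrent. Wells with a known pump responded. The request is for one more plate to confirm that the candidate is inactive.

Another plate of the same plasmid would only show that this particular construct is silent. HA is small, but even an epitope directly on the C terminus can stop a functional rhodopsin from giving current. That risk travels with the protein to any recording instrument, and staining says nothing about activity.

I'll divide the plate among the existing construct, the known pump, untransfected cells and two new versions. The first ends at the native C terminus, with a separately expressed fluorescent marker to check transfection. It could still fail through weak surface delivery. The second therefore loses any predicted targeting peptide, gains an N-terminal leader containing residues 1–105 of the rat gastric H+/K+-ATPase β-subunit, and ends with the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 ER export signal, in that order.

Current after simply deleting HA would implicate the tag. Current only from the second version would suggest a delivery problem. The design has little backing beyond one protein in oocytes, so I'm testing its usefulness here too. If both fail, I'll request an independent assay of untagged protein.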